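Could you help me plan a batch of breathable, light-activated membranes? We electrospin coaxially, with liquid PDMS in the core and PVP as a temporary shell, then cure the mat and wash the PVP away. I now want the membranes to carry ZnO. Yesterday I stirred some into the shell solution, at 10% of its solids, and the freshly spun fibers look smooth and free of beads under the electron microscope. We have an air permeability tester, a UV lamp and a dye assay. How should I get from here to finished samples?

Take the ZnO out of the shell solution and attach it after the fibers have been cured and washed. Your present recipe can finish as an almost airtight film, holding only about 1 wt% ZnO however much you add. The images cannot warn you, because PVP holds each fiber's shape whatever is happening inside. Particles may hinder curing or encourage the layers to mix, so that the cores merge when the shell dissolves, although neither explanation is proven.

Here is the plan I would follow.

1. Spin with plain PVP onto a mesh at 100 °C, and cure at that temperature for 24 hours. Make several extra mats as controls, since even identically prepared ones differ widely in airflow.
2. Rinse three times in ethanol to remove the shell.
3. Immerse each mat, on its mesh, in isopropanol containing 0.1–0.35 mg/mL ZnO. Supply roughly 4–14% of the membrane's mass, as a large excess forms aggregates. The bath volume is ZnO mass divided by concentration, so supplying 10% to a 50 mg mat at 0.25 mg/mL takes 20 mL.
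4. Illuminate at 365 nm and 5 mW/cm² for two hours, then rinse and dry.
5. Before any activity testing, look for fused fibers and measure airflow at 100 Pa. Roughly 80–180 L/(m²·s) is comparable to a commercial mask. A sealed film can bleach dye well, so your assay cannot replace this step.
6. Run the dye assay against a UV-exposed mat without ZnO, and keep the lowest loading that works well enough. Around 3 wt% retained may add nothing, while around 7 wt% should be active but can make airflow less consistent.
7. If you need filtration, measure it separately, because alcohol removes the electrostatic charge that helps capture particles.

You can check yesterday's mat by curing and washing it, then comparing its airflow with the controls.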